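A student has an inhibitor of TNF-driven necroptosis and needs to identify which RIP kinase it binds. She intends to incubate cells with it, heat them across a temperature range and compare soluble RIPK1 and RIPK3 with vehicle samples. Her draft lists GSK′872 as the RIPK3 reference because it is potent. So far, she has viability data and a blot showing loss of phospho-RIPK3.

**What should she expect from her reference?**

She should expect the GSK′872 and vehicle curves to overlap, in mouse or human cells, even at 20 µM. The inhibitor binds purified RIPK3, but potency does not guarantee a cellular thermal shift. The reason is unknown, and the limited blot evidence cannot exclude small shifts.

**Would a shift in RIPK1 alone, together with her phosphorylation blot, establish selectivity?**

It would not. A known RIPK3 binder also leaves RIPK3 unshifted, so a dual inhibitor could give the same pattern. Blocking either kinase can remove phospho-RIPK3.

**What should she plan from the start?**

She should keep the cell assay for RIPK1 and obtain recombinant RIPK3 kinase domain from her species. She should melt it with SYPRO Orange, titrating her inhibitor threefold down from 30 µM beside vehicle and 30 µM GSK′872. She should then measure kinase activity by ADP detection, with 1 µM GSK′872 defining complete inhibition. If the reference works in both assays and her inhibitor in neither, hers probably spares that domain.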